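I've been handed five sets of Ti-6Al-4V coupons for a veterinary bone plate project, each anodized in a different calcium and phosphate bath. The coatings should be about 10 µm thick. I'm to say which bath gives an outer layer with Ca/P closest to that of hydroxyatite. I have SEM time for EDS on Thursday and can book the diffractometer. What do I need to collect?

I should rank the baths on polished cross-sections and let XRD identify the phases. Simply aiming the beam at each coupon's face is tempting, but anodized coatings can read several tenths higher in Ca/P that way. Picking the value nearest 1.67 could cost me the bath that makes mostly hydroxyapatite.

That behavior is known for grade 4 titanium anodized in orange-juice electrolytes and measured at 12 kV. It isn't established for my alloy or baths, so I'll check for it here.

Cutting is irreversible, which puts thin-film XRD and several face-on spectra per coupon first. Then I'll section, mount in conductive epoxy, wet grind at 220 grit, and polish with 9 µm diamond and 0.02 µm colloidal silica. Each coating gets three line scans at 12 kV and 5,000–10,000×, three points per micrometer, with atomic Ca/P calculated over the outermost 2 µm.

Polishing might wash away real surface calcium, so both numbers go in my report. Any bath whose two views agree within scatter can be followed face-on later. For this round, I'm cutting all five.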